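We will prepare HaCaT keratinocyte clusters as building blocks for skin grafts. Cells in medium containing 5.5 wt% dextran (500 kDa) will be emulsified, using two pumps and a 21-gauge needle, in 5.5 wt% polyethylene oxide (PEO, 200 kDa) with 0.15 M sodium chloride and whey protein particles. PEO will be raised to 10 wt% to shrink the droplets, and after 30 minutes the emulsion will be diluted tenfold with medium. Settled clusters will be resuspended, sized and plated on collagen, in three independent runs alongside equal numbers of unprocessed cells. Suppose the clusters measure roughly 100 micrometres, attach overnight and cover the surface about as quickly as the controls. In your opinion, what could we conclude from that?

Let's start with what we actually see. Sizing responds to any lump, so a 100 micrometre object could include whey protein, residual dextran or dead cells. Tenfold dilution takes PEO to about 1% and should dissolve the two-phase system, so bare droplets should disappear. Protein aggregates might persist, but they cannot spread into an epithelial sheet. Attachment followed by outgrowth tells us that the clusters contain living cells.

Now we ask whether shrinking the droplets injures those cells. Ten percent PEO sounds concentrated, but at 200 kDa it is only about 0.5 mM. Even allowing for strongly non-ideal polymer behaviour, we would roughly expect the equivalent of a few tens of milliosmoles, against about 300 from the medium or saline. Salts move freely between the phases, so drawing water from a droplet concentrates its dextran without similarly concentrating its salt. That is a mild stress for 30 minutes, and unlikely to kill many cells.

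Could a surviving minority hide heavy losses by growing back? HaCaT cells double in roughly a day, so losing half would cost about a day, and losing most would cost several. With equal starting numbers, and coverage followed before both cultures reach confluence, we would see that lag. Clusters also have to spread from fewer starting points, which is unlikely to give them an advantage. Modest losses could go unnoticed, but extensive killing would give us floating debris, poor attachment and delayed coverage.

We could reasonably conclude that the process yields clusters of about 100 micrometres whose cells remain viable enough to attach and repopulate collagen about as well as unprocessed cells. That supports developing them as building blocks. It does not give an exact survival percentage, and stratification, barrier formation and graft performance remain the next things to test.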